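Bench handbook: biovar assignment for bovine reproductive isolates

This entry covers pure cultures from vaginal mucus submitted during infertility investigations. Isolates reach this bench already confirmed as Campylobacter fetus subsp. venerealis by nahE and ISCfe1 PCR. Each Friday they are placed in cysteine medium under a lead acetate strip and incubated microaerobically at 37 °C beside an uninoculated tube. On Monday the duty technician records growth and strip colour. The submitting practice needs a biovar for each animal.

1. On Monday, report blackened strips as intermedius and white strips as pending, however good the growth. About one intermedius isolate in five is still negative at 72 hours.
2. Keep negatives sealed and incubating until Wednesday, because five days reveals most slow producers. Late blackening means intermedius, provided the uninoculated control stays white.
3. Test remaining negatives by L-cysteine transporter PCR, since a few intermedius isolates still go undetected. A 714 bp product means intermedius, and 310 bp means venerealis. Without PCR, write "presumptive biovar venerealis".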